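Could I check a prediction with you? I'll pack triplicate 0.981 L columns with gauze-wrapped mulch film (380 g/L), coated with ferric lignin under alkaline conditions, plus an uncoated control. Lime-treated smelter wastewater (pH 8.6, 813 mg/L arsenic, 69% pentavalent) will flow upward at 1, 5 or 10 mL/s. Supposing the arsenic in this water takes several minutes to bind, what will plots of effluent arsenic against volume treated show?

Let's follow the arsenic in from the feed tank. Each litre brings about 560 mg of arsenate arsenic and 250 mg of arsenite arsenic. After liming, some could be suspended calcium arsenate, which might settle or lodge in the gauze and look like binding. That would have to remove hundreds of mg/L to dominate, which is unlikely with a settled feed, and the uncoated column would reveal it. Both dissolved forms can bind ferric sites at pH 8.6, and conversion between them won't hide anything if we measure total arsenic.

Inside the column, our three flows give empty-bed contact times of 16.4, 3.3 and 1.6 minutes. With roughly 60% voids, the water actually stays about 10, 2 and 1 minutes. Taking an illustrative first-order binding time of four minutes, fresh packing would pass roughly 10%, 60% and 80% of the arsenic. So our flows span the range where kinetics matter.

Next we ask how much can stay behind. We have 373 g of film, so each mg/g of capacity accounts for only 0.46 L of feed. At around 0.1 mg/g, all the curves would crowd against the control. At a few mg/g, plausible for an iron-bearing coating, they separate over the first few litres. Whatever remains unbound leaves at the top, along with any arsenic on shed coating, which we capture by digesting unfiltered samples.

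We should therefore see the earliest breakthrough by volume at 10 mL/s, with 5 mL/s fairly close behind. Both should jump to a substantial fraction of the feed concentration after about one pore volume, roughly 0.6 L, then creep towards 813 mg/L. At 1 mL/s, the curve should start much lower and rise later, while the control should approach feed concentration within a pore volume or two. We should collect early fractions every 100 to 200 mL, because the fastest column passes a litre in 100 seconds.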